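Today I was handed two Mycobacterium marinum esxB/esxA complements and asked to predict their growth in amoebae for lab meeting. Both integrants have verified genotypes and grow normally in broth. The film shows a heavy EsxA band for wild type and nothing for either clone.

Films like this can arise when an integrated copy makes less EsxA than the antibody can reveal. Growth appears to need very little, so I will keep both clones and predict roughly wild-type growth. The evidence is slim, so I will test both beside wild type and the deletion mutant in three independent infections with matched starting loads. From fluorescence fold changes after 72 hours at 25°C, I will calculate (complement − mutant)/(wild type − mutant). Values consistently near one establish growth rescue even if those lanes stay empty.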